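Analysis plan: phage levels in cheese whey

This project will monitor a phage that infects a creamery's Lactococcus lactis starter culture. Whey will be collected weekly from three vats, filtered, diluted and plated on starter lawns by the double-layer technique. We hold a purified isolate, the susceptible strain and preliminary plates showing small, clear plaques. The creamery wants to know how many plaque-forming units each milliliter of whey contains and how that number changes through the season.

A plaque count depends on the gel as well as the sample, because a phage is counted only if it produces a visible clearing. Conventional 0.5–0.75% overlays can leave titers severalfold too low. We will not substitute agarose, which at equally low concentrations can reduce counts and shrink plaques to half their width in agar or less. Restricted movement through its stronger gel is the likely, though unconfirmed, reason.

Our provisional overlay will be 0.3% bacteriological agar, made with 3 g per liter of broth and poured over a 1.5% base. Support for this choice is limited and may not extend to dairy phages, so we will verify it before monitoring begins.

1. We will plate a single dilution series of the isolate in 0.2%, 0.3% and 0.5% agar, using duplicate plates in each of three independent runs. Starter density, overlay volume and incubation will be identical throughout. We will pour 10 mL overlays, since thinner layers may behave differently.
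2. Plates will stand level at about 20 °C for 30 minutes, and longer at 0.2%. Any that might slip will be incubated lid-up.
3. We will photograph each plate with a ruler, measure isolated plaques and calculate PFU/mL = plaques / (mL plated × dilution), entering the dilution as a fraction such as 10⁻⁶.
4. We will plot log titer against agar concentration to find where further softening adds no plaques. This plateau is our main criterion. If counts are still climbing at 0.2%, we will report that no plateau was demonstrated.
5. Among plateau concentrations, we will adopt the softest that sets dependably and keeps plaques apart. We expect 0.3% to be the practical choice for weekly work.

The recipe will then remain fixed all season, because a change could mimic a shift in phage abundance. Reports will describe titers as the best recovery under our conditions, without claiming that every infectious particle was detected.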